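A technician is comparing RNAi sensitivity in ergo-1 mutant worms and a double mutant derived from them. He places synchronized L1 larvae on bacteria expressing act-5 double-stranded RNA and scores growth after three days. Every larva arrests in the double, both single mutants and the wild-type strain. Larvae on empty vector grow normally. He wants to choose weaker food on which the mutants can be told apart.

Suppose arrest occurs when dose times sensitivity exceeds a threshold. The transition dose then equals threshold divided by sensitivity. When a clone barely affects wild type, a hypersensitive mutant's transition may lie just below full strength, calling for closely spaced mixtures above 50%.

Here wild type arrests completely, so its transition already lies below full strength, and a more sensitive strain's could be far lower. Use an ordinary wide series, such as 100%, 30%, 10%, 3% and 1% in density-matched vector bacteria. Then compare all genotypes where the more sensitive single shows roughly 5–20% arrest.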